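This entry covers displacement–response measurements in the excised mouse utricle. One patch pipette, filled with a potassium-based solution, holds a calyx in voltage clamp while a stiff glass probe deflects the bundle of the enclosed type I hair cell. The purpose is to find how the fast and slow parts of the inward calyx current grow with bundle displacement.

Use the normal calyx quality checks and analyse the responses directly. The extra screen used for dual recordings exists because, in mouse crista, voltage steps through an unsealed hair cell pipette can imitate transmission. Here a probe moves the bundle and no hair cell pipette passes current, so there is no presynaptic seal to test.

1. Calibrate the probe's movement, because the curve needs actual displacement.
2. Record the calyx's holding current and series resistance before and after each series, because changing access distorts amplitude and timing.
3. Bring the probe against the bundle without pushing it from rest, because a standing deflection shifts the operating point.
4. Deliver displacements in mixed order, with pauses, so that adaptation and rundown do not bias particular step sizes.
5. Average repeats and measure early and late current in fixed windows, so that cells can be compared.

Accept every series with a stable calyx recording and steady probe contact, and plot both components against displacement.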